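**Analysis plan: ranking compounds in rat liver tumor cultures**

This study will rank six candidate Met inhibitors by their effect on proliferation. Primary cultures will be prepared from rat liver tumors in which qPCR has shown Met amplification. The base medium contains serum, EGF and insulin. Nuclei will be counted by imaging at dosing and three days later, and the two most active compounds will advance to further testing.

Met-amplified cells may proliferate poorly without hepatocyte growth factor (HGF), even in this enriched medium, which would conceal compound activity. Cultures will therefore receive 250 ng/mL HGF from initial plating, with unsupplemented cultures kept alongside. Every compound will be assayed with and without HGF. Ranking will use the reduction in doublings, log2(final count/starting count), against HGF-matched vehicle. Comparisons with nongrowing controls will be reported as uninformative. Because evidence is limited and inconsistent across laboratories, the analyst must verify each culture's HGF requirement and rank ligand-independent cultures using unsupplemented wells.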